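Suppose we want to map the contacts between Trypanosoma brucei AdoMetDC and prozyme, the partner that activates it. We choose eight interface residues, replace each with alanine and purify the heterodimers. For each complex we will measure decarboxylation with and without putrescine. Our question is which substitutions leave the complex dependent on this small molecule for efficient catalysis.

Most of you would mix everything and start the clock. But consider what is reported for purified T. brucei AdoMetDC. It attains full activity with putrescine after two hours at 37°C, and those hours make no difference to its activity without putrescine. Measure immediately, and you risk calling a responsive mutant unresponsive.

So set up two tubes per complex. Choose a concentration between 0.05 and 15 µM that gives a measurable, linear rate. Your buffer is 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. One tube gets 4 mM putrescine. Both spend two hours at 37°C, and only then do they get substrate. Keep that substrate well below Km, where the rate tracks catalytic efficiency, and divide the rate with putrescine by the rate without.

What should you expect? The wild-type heterodimer hardly responds, even after the wait. Some mutant heterodimers respond roughly 20- to 40-fold. Remember that this compares putrescine with no putrescine, and tells you nothing about how much the waiting contributed. For a positive control, use the wild-type enzyme alone at 20–40 µM, which responds about 20-fold.

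Now, we cannot assume that all eight mutants keep the same schedule. Assay each after a brief warm-up, at two hours and somewhat later, in both conditions. The later point tells you whether the rate has leveled off. Watch the tube without putrescine especially closely. If a fragile mutant loses activity there, your denominator shrinks and the ratio flatters it, so that mutant needs a shorter incubation.

For our map, then, we will score each residue from preincubated pairs with a steady baseline, and print the time and temperature beside every ratio.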